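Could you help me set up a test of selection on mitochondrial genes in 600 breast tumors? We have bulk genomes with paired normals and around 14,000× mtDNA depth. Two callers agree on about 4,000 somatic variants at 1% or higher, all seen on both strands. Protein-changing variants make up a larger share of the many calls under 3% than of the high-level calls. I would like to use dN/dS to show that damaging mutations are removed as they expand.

A call list like yours arises from two sources: mutant mitochondrial genomes and errors introduced during library preparation, sequencing or alignment. Systematic errors can reach a few percent of reads and pass all your filters. Because they never experienced selection, they could create your trend by themselves. Settle the threshold before fitting dN/dS.

1. Take calls above 5% in the tumor and below 1% in the normal as your reference, omitting positions 513–525 and 3105–3109.

2. Plot substitutions by strand and trinucleotide context, with the control region apart. Heavy-strand C>T and light-strand T>C should dominate elsewhere.

3. Repeat for 1–2%, 2–3% and 3–5%, watching for fading strand bias and growing transversions, particularly T>G.

4. Fit dN/dS above 5%, extending downward only through bins that match the reference.

Be prepared to lose most of your list. If the trend depends on abnormal bins, it remains unresolved. Real mutations may lie there too, so validate a subset with independent, error-corrected libraries before claiming selection at low heteroplasmy.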